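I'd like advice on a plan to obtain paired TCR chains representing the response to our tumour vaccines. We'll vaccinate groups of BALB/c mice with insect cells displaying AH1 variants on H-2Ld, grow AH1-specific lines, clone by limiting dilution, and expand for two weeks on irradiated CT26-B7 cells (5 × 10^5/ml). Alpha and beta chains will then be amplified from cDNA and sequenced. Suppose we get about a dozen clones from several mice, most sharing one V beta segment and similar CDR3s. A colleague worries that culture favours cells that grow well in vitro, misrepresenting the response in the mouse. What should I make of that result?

The obvious reading is that the vaccines elicit a focused response dominated by one family of receptors. Similar CDR3s arising in separate mice do point to selection for AH1 recognition.

The difficulty is that this selection could have happened in the mouse or in the dish. Growing a line, cloning it and expanding it on CT26-B7 all favour cells that keep dividing in response to the tumour's native AH1. Highly differentiated effectors often clone poorly, and cells that recognise the variant well but AH1 weakly will fall behind. The effect can be large: just one extra division every three days gives roughly a 25-fold advantage in two weeks, enough to turn a 5% minority into a majority. Agreement between mice does not resolve this, because every culture passes through the same filter, and a dozen clones provide little view of what was lost.

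To find out, sort AH1-tetramer-positive CD8 cells directly from vaccinated mice and sequence them without culture, ideally by paired single-cell sequencing. Bulk beta-chain sequencing would also show whether your CDR3s are common, and tetramer plus V beta antibody staining offers a quick first check.

Your colleague's concern holds. The clones give you real, usable alpha–beta pairs from AH1-reactive cells, but you can call them representative of the vaccine response only if the same receptors are also prominent in uncultured cells.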